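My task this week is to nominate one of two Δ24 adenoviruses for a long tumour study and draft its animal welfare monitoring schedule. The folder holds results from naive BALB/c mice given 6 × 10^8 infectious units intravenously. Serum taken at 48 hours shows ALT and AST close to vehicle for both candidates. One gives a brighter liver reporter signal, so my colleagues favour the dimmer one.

Both the nomination and the schedule depend on tolerability, and I have only half the evidence. Capsid-associated Kupffer cell death can come with an enzyme surge that settles within two days. Either candidate could have done that unnoticed, and a modest difference in brightness will not tell me which.

Before choosing, I will request fresh, unexposed mice of the tumour study's strain, given either candidate or vehicle and sampled at around 12 hours and again at 48–72. The later sample remains essential, as damage tied to viral gene expression can be serious. An early-only response in BALB/c mice may not carry over, and published experience is mixed, so a small pilot at 6, 12, 24, 48 and 72 hours comes first.

I will log particle doses and compare ALT, AST and LDH at each time by ANOVA and Tukey's test. My preference will go to the candidate that fares better across both windows, provided weights and clinical signs agree. The welfare schedule will specify observation 10–30 minutes after dosing, continued checks through 72 hours and preset humane endpoints.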